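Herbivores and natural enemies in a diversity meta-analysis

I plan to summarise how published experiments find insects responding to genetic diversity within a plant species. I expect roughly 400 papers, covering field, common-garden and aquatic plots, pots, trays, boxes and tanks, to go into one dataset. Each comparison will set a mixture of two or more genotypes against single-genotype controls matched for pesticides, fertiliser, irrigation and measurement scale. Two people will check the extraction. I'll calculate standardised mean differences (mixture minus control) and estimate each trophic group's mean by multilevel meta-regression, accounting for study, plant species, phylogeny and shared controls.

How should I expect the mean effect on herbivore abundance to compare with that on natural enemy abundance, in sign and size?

Consider an aphid arriving in a mixture. It probes a plant, leaves if the host is unsuitable, and loses feeding time finding another. A parasitoid meets more varied odours, shelter and flowering times, which can encourage it to stay. Fewer hosts could offset that attraction, and some herbivores benefit from a mixed diet or extra biomass, so individual studies will go both ways.

Containers change this experience. A confined insect cannot emigrate, enemies may be unable to arrive, and roots compete differently. However, the matched controls share those conditions, so confinement should mostly alter the strength of the response. To reverse a pooled sign, container studies would need both substantial weight and consistently opposite effects. That seems unlikely, since resistant plants still impede feeding in pots, and abundance counts, especially of enemies, will probably come largely from plots. A plot-only analysis would show whether the setting affects the relative sizes.

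I would expect a negative mean for herbivore abundance and a positive mean for natural enemy abundance, of broadly comparable magnitude, roughly 0.2 to 0.7 standard deviations each. The enemy estimate will probably be less precise because fewer studies measure it, so I would trust the opposite signs more than any ranking by size.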